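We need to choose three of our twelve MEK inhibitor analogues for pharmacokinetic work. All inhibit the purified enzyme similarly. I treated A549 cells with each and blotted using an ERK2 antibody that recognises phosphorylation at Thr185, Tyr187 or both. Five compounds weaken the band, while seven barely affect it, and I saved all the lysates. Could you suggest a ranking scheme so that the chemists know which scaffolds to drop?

Ranking by band intensity is customary, but it could discard effective compounds: active, doubly phosphorylated ERK2 may fall while singly phosphorylated ERK2 rises and sustains the signal.

Digest equal amounts of each lysate, keeping both sites and the epitope together. Add fixed amounts of isotope-labelled standards for each form, immunocapture with your existing antibody, and distinguish single from double by mass spectrometry. Express each endogenous/standard ratio relative to vehicle, correcting for abundance with a separately captured unmodified ERK2 peptide. Rank compounds by depletion of the double form, listing the single form alongside.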